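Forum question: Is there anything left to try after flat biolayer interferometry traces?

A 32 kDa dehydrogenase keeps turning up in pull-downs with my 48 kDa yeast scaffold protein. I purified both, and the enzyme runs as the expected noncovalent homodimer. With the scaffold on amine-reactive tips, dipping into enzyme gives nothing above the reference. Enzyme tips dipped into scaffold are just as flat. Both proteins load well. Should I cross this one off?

Best answer: Most people would raise the concentration next, but concentrating the enzyme only favors its dimer. Your scaffold may have caught free subunits in lysate by the face they use to pair up. That face stays buried whichever protein is on the tip, so split the dimer on the sensor and test again.

1. If you can, run untreated lysate through size exclusion and look for the enzyme at monomer size by mass spectrometry.

2. Load enzyme sparsely on lightly activated tips, so that most dimers attach through one subunit. Note the loading signal.

3. Measure scaffold at about 0.05 to 25 µM, and cover that range in the reverse arrangement, without acid regeneration.

4. If both stay flat, dip the enzyme tips in 10 mM glycine for 30–60 seconds and return them to assay buffer. Start at pH 3 and move toward pH 2 only as needed.

5. Check that the loading signal settles near half. This is the crucial observation, because it indicates that the untethered subunit has left. Optical thickness tracks mass only approximately, but a much smaller drop suggests incomplete splitting, attachment through both subunits, or splitting during loading.

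6. Repeat the scaffold series. For one site per subunit, saturation should be roughly the remaining loading signal × 48/32.

7. Rule out stickiness. Unrelated proteins should ignore these tips, and scaffold should ignore an unrelated acid-treated protein. Also dip scaffold tips into 15–20-residue enzyme peptides from inside and outside the interface, screening at 20 µM before titrating.

Keep the hit if binding is specific and rises with concentration, and note which form binds. Cross it off if verified monomers also fail. Without verified splitting, you have no verdict.

This approach rests on one protein pair, so its success rate is unknown. It proves neither native folding nor cellular function, and it is unsuitable for subunits that are covalently joined or unfold irreversibly.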